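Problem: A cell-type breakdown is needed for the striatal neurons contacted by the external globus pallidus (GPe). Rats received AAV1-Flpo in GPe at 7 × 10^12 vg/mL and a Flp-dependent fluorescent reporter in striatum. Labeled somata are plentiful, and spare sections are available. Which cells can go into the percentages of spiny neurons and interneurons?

Establish the direction of transport before classifying cells. AAV1 also moves retrogradely, so spiny neurons projecting to GPe could inflate your tally. This preparation appears to label mainly GPe recipients despite that massive projection, but results vary between laboratories, so verify yours.

1. Outline striosomes with mu-opioid receptor staining. Pair each with an equal area of neighboring matrix inside the reporter's spread.
2. Calculate matrix/(matrix + striosome) from each rat's soma counts.
3. Repeat in rats given 5% FluoroGold in GPe at least four days before perfusion. Expect about half.
4. Label GPe axons separately. Their VGAT-positive, VGluT1/2-negative boutons should favor matrix roughly fivefold.

Proceed if the viral fraction shifts strongly toward the bouton pattern. If it resembles FluoroGold's, your breakdown may describe cells projecting to GPe.

Report (1 − viral fraction)/(1 − tracer fraction) as a rough contamination ceiling. This assumes similar retrograde sampling and equal reporter performance across compartments, so confirm that a constitutive reporter with the same capsid labels striosomes. Head the table "putative GPe recipients."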